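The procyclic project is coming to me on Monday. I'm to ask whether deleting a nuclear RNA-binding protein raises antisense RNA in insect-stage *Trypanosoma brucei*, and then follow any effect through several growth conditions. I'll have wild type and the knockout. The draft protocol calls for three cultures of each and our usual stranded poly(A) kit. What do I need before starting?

Every sample would pass through the same poly(A) selection, and that catches my eye. In bloodstream-form *T. brucei* Lister 427, this preparation misses the near doubling of antisense that rRNA-depleted libraries show after loss of histone variant H4v. Depletion, in turn, misses the termination-site peaks that follow loss of DNA base J. Whether procyclic cells behave likewise is unsettled, but if they do, I could run the whole series blind to the effect.

So I'll start with one condition and split the six DNase-treated samples between our kit and a stranded depletion kit. I'll count antisense in 5 kb windows at 1 kb intervals, express it per million mapped reads, and plot knockout over wild type for each kit along the transcription units.

Two flat profiles would mean only that I detected no antisense change. If both show the same change in the same places, I can follow it with one kit. If they differ by more than my replicate cultures do, both kits stay for the series.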